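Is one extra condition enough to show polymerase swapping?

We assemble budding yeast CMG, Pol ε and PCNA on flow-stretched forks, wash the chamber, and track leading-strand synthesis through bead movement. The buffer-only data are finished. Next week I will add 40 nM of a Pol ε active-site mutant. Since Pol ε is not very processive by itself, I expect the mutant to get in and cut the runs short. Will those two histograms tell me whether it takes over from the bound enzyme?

You need a third histogram, with 40 nM active Pol ε. The mutant might bind and stabilize CMG without evicting anything, so runs could even grow. Poor processivity in isolation also says little about an enzyme held by a helicase.

Use a mutant that lacks exonuclease activity too. If its runs are shorter than those with active enzyme, exchange is likely. If both lengthen runs equally, suspect noncatalytic stabilization. Evidence for that mechanism is indirect, so check whether the mutant extends unwinding by CMG alone.

Compare uninterrupted stretches separately from totals, calling a pause after three seconds below a tenth of average speed. Fit only lengths above the noise of stationary tethers.

Restarts with only mutant in solution indicate that the original enzyme stayed. Failure of active enzyme to rescue mutant-loaded forks also argues against swapping. Finally, try saturating mutant in bulk. Products that grow normally and halt near your unchallenged total length suggest that it enters only after the resident leaves.

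A negative result at 40 nM leaves higher concentrations open.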